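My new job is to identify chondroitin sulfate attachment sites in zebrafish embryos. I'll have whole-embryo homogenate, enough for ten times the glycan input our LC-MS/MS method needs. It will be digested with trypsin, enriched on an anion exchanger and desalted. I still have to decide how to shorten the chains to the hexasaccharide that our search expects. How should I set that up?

Scarcity is the usual fear with embryos, but a tenfold surplus disposes of it.

I'm more concerned that I'll be asking an enzyme to work in a fraction sorted by just one property. Other molecules with that property come through too, and can obstruct a reaction that runs easily on pure substrate. DNA repair enzymes can look feeble in crude nuclear extract, probably because neighbouring proteins coat the DNA they should cut.

For me the enzyme would be chondroitinase ABC, and the bystanders would be the embryos' DNA and RNA, collected for their negative charge. Incompletely shortened chains would match nothing in the search, and I would report too few sites.

In culture-medium preparations, nucleic acids inhibit this lyase, and octasaccharides can outnumber hexasaccharides even after 16 hours. I suspect the same in embryos, though I can't predict the extent. So I'll start with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat inactivation and ultrafiltration come next, and chondroitinase last. I'll widen the search by up to four disaccharides, at 379.1115 Da apiece. One aliquot will skip the nuclease, and if I'm right it should hold a larger proportion of long remnants.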